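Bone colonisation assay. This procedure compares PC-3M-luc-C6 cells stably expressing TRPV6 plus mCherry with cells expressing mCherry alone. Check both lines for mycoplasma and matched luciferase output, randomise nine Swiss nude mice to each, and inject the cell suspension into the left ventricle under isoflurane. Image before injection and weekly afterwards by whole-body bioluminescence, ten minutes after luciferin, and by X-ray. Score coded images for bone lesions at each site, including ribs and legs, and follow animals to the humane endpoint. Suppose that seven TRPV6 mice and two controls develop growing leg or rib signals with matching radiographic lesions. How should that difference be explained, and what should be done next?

The first alternative to consider is a misplaced injection, which can seed the heart, pleura or lungs and produce chest light resembling a rib metastasis. To explain your difference, though, it would have to create false bone calls in several TRPV6 mice. Your positives have matching radiographic lesions, which lung growth would not produce, and chest light cannot explain a leg signal.

Failed injections could also make controls falsely negative. However, these would have to cluster in one randomised group, and they usually reveal themselves through predominantly thoracic growth. Check the existing images for that pattern, and image immediately after injection in future.

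The likeliest explanation is that TRPV6 expression increases these cells' ability to establish growing bone lesions. Seven of nine versus two of nine is a large but imprecise effect (two-sided Fisher's exact p is about 0.06), and it does not distinguish homing from better survival or growth after arrival. Next, confirm tumour in bone by ex vivo imaging and histology, particularly for ribs, and compare lesion onset and soft-tissue burden. Then repeat with independently derived lines, adding a pore-dead TRPV6 mutant to test whether calcium conduction is required.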